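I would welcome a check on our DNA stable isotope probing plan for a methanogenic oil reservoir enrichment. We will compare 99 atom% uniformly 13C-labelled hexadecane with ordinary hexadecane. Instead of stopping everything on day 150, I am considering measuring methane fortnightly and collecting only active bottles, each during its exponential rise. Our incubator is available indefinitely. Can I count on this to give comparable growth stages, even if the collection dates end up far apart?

Yes, for the bottles that become active. Such enrichments can start many weeks later on labelled hexadecane, for unknown reasons, so stopping on day 150 risks mismatched stages and too little labelled DNA. Late starters can still yield usable DNA. Your approach will not shorten any lag, however, and some bottles may remain inactive.

Inoculate at least three bottles per treatment from one culture, adding labelled spares and substrate-free controls. Subtract the control methane from each reading. Allow extra months, and harvest each treatment during its own exponential phase.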